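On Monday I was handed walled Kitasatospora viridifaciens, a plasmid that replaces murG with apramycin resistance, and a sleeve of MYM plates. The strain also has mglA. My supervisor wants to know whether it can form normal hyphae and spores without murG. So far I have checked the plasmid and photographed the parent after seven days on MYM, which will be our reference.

Those plates suit the final comparison, but selecting on them could make murG look essential. Even with MglA available, the deletion can be unrecoverable on MYM and still grow normally there once established.

I will therefore pour high-sucrose LPMA (L-phase medium, with 20% sucrose). My instinct is to avoid sucrose because it induces wall-deficient cells, but I can limit that risk by transferring early.

I will conjugate at 30°C, overlay after about 20 hours with nalidixic acid and 50 µg/mL apramycin, and watch for up to two weeks. Every restreak stays on LPMA until I have apramycin-resistant, backbone-sensitive colonies, since the second crossover removes the gene. Sensitive PCR must show that no chromosome retains it.

Only then will independent mutants go onto MYM beside the parent for seven days. I will also test low-dose penicillin and ampicillin against a tetracycline control, because healthy-looking colonies can hide wall defects.

Nobody has established why LPMA helps or how often, so I will also select on MYM and record both yields.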